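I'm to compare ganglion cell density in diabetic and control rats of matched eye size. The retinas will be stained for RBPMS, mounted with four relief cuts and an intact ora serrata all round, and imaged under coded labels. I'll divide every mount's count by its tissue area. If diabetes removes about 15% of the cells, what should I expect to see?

Most people would ask about observer bias, but the coded labels keep me from knowing the groups.

I am also making a claim about a whole organ after dissecting it, and preparation can skew such claims by discarding an unusual portion. Spinning debris out of a worm homogenate does this when membrane proteins sink too and appear depleted. In retinas, the counterpart is losing the cell-poor rim, which raises density and can hide damage.

That requires missing tissue, however. The ora serrata is the retina's outer boundary, and these mounts will include all of it. Relief cuts open the tissue without removing the periphery, so every outline covers the same anatomy.

I'll count each entire mount, divide by its area without the gaps, and use one value per animal. I expect diabetic density to be about 15% lower, give or take animal variation.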